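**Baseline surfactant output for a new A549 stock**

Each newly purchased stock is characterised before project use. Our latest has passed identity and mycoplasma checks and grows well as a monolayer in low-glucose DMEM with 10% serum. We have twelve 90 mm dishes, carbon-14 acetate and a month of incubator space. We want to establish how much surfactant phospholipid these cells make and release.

1. Plate 200,000 cells per dish, because heavier seeding probably hastens decline.
2. Label serum-free with 0.5 µCi/mL acetate over days 5–7, then harvest, since secretion per unit protein peaks about then. Consider days 2–4 for phosphatidylglycerol, whose synthesis fades earlier.
3. Report total medium lipid counts divided by cell protein to allow for biomass.
4. Do not wait weeks for stalled growth, lipid stores or returning surfactant protein A, which accompany failing metabolism and cell death.
5. Treat the peak as approximate, checking days 4, 7 and 10 if conditions differ.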